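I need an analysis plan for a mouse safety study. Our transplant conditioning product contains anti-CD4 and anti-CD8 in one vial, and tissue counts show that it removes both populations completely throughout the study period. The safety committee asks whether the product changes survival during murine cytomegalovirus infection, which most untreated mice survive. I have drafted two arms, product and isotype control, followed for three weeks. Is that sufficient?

Yes, two arms will answer the question. Separate CD4 and CD8 arms are needed when combined depletion serves as a screen for any T cell role, because animals lacking both subsets can fare better than those lacking one. That pattern varies between models and has to be checked with all four groups. Your product removes both subsets, and the committee wants the net effect of doing so, which your comparison measures directly.

Agree on the smallest survival loss that would matter and size the arms to detect it. Randomize the mice, balance treatments across cages, and have blinded staff apply the same humane endpoints. Reserve a few infected animals to confirm that depletion holds in the affected organs.

Run one log-rank test at 0.05 and report the survival difference with its 95% confidence interval. Offer reassurance only if that interval excludes the agreed loss. Include daily weights and final tissue virus, since survivors may recover slowly or remain infected. Word the conclusion as an effect of the product.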